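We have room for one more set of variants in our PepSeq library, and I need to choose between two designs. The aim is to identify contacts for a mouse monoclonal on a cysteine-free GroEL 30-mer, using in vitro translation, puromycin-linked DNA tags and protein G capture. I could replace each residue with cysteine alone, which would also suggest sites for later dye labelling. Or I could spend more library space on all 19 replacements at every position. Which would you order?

Order all 19 replacements. In this assay, one introduced cysteine can reduce enrichment even far from the epitope, so a cysteine-only scan could make irrelevant positions look like contacts. Other flanking changes can also shift scores widely, though without a consistent direction by amino acid.

Run triplicates, and use a few distant cysteine variants as controls beside serine, alanine and wild type. If cysteine is consistently different, leave it out of contact calls. Accept a position when most chemically varied replacements abolish binding, and never on cysteine alone.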